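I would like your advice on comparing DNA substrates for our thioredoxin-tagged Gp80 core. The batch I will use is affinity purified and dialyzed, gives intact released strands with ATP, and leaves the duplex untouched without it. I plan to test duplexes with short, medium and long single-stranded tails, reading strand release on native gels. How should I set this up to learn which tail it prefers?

Go straight to the substrate comparison with that batch. The Gp80 core needs extra dialysis when it separates strands with no ATP added, because that activity gives a false impression of its requirements. Yours leaves the duplex alone until it receives ATP, so your control already shows the dependence and the purification is sufficient.

Keep the paired region and the label the same in all three substrates, and vary only the length of the tail. Check that each is fully annealed. Use equal DNA and protein concentrations throughout, start with 4 mM ATP, and remove samples at several times into a stop solution containing EDTA and SDS. Include the usual protein-free and ATP-free lanes for each substrate, plus a heated sample to mark the released strand.

Calculate the released fraction in each lane, correct for background, and plot it against time. Compare the early slopes, since endpoints can converge even when rates differ. Repeat the series independently and choose the tail that consistently gives the fastest initial unwinding.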